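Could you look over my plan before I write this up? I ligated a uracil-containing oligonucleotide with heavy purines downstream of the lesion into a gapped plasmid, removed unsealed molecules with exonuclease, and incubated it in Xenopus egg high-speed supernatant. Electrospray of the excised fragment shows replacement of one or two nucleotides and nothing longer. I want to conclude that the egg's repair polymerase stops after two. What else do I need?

Most people would add replicates, but these would repeat the same bias. Ligation leaves your plasmid relaxed, which largely hides patches beyond 2 nt in this extract, despite its topoisomerases. On negatively supercoiled DNA, longer patches can make up about two-thirds of products.

Split your preparation. Treat half with DNA gyrase and ATP for about three hours at 37°C, mock-treat the rest, then phenol-extract and precipitate both. Confirm supercoiling on a chloroquine gel. Repair the two side by side with the lesion uncut, starting near 150 nM plasmid and 1.5 µg/µl protein. Check completion at about an hour, and repeat at another extract concentration.

Next, try a downstream sequence with less GC, which can lengthen patches even on relaxed DNA. Label the 5′ flank in a separate substrate, because most egg extract products also lose a nucleotide or two upstream.

The evidence for the topology effect is limited, so let your paired comparison decide. Until then, your cutoff describes only downstream replacement in one relaxed sequence at one extract concentration.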